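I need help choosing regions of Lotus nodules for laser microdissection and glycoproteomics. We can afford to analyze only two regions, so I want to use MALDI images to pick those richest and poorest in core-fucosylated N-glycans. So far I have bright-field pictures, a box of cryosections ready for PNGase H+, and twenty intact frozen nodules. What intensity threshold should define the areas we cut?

Each pixel records glycans that the enzyme freed from proteins retained at that spot. In unfixed nodule cryosections, those proteins may wash off or their glycans may remain inaccessible, so you could end up thresholding noise.

Make your maps from fixed tissue. Reserve some intact nodules for proteomics, give the others 24 hours in 10% formalin, then rinse, dehydrate and embed in paraffin. Cut 7 µm sections onto conductive slides, bake, dewax and rehydrate. Steam in citraconic buffer near pH 3 for 30 minutes and desiccate without rinsing, since PNGase H+ favors about pH 2.6. Spray the enzyme, incubate in a humid chamber for two hours at 37°C, apply CHCA and image in positive mode.

This advice rests on little evidence, and findings elsewhere are mixed. Check that a trial section shows xylosylated and core-fucosylated glycans and empty cracks.

No universal threshold applies. Divide core-fucosylated signal by total N-glycan signal in each anatomical zone, and dissect the zones that consistently rank highest and lowest across nodules.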